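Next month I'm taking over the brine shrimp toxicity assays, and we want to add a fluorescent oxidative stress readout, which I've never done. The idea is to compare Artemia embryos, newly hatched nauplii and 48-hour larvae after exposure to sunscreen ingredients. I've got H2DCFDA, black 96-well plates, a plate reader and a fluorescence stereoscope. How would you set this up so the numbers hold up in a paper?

I'd stain intact animals and express each treatment relative to its own stage's vehicle control. Raw signals aren't comparable across stages, because embryos are poorly permeable, new nauplii don't feed, and older larvae swallow dye.

1. Use sublethal exposures of equal duration, with controlled lighting and DMSO at 0.1% or less. Run at least three independent hatches.
2. Rinse, then load with fresh 10 µM H2DCFDA in artificial seawater for 30 to 60 minutes in the dark. Pilot 5 to 20 µM first.
3. Wash three times and plate about 20 live animals in 200 µL, with four to six wells per condition.
4. Read at 485/530 nm, scanning several positions per well, and normalize to animal number.
5. Include unstained animals, dye-only blanks and a peroxide positive control, piloted at 0.1 to 1 mM. Test each ingredient with dye but no animals, since illuminated zinc oxide and titanium dioxide can oxidize it.
6. Image afterward at fixed settings to distinguish tissue from gut signal, as excitation light itself generates fluorescence.
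7. Analyze with hatch as the biological replicate.

Pilot the embryos first, since even decapsulated cysts can exclude dye and residual bleach oxidizes it. If their positive control fails, use umbrella-stage embryos, or assay fresh homogenates of all stages, normalized to protein.

Report the result as DCF fluorescence and support it with a second endpoint, such as lipid peroxidation.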